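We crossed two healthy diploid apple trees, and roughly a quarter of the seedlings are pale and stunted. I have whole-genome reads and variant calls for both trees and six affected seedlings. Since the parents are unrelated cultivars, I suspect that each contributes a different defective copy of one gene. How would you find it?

Search the seedlings first, listing every gene where all six share at least two rare heterozygous coding or splice-region variants. Use the trees afterward to phase and rank pairs, favoring one allele from each. Making that pattern mandatory would lose the gene whenever a parental allele went uncalled. If a shared variant appears in neither tree's calls, inspect their alignments before discarding it, particularly beside repeats, where carriers can be scored as reference. Reads resembling the seedlings' support transmission, while shallow coverage proves nothing. Check promising pairs by Sanger sequencing.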